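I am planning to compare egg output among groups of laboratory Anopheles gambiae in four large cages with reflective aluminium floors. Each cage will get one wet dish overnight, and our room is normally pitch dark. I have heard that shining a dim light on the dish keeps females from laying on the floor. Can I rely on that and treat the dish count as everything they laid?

A dish count reflects both how many eggs the females lay and where they put them. With an unlit dish in cages like yours, eggs often end up on the floor, and the count then falls short of production. Lighting the dish is a practical way to collect eggs, but I could not promise how much better it will do than darkness, or that it will catch them all.

First wash the floors, collect in the dark for two nights, and look for stray eggs each morning. If there are hardly any, you need no lamp.

Otherwise, point one at the dish all night. I would start with the weakest beam that shows the dish clearly. Switch between lit and dark on successive collection nights, always with a freshly cleaned floor and the dish in the same place. Count dish and floor separately, and work out the fraction of all eggs that reached the dish. If that fraction is higher with the lamp, light all four dishes for every collection.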